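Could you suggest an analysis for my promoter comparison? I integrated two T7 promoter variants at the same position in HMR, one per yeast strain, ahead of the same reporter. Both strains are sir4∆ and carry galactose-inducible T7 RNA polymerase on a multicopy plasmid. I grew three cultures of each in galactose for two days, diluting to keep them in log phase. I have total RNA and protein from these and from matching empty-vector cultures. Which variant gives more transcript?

Use the samples you have. Two days in galactose would be a concern if you were measuring how well silenced chromatin blocks the polymerase. That barrier is strong at first but leaks with prolonged exposure, so it calls for growth in raffinose and sampling soon after adding galactose. Both of your strains lack Sir4, however. Neither has silencing at HMR to escape from, and a steady-state comparison answers your question.

1. Treat the RNA with DNase and reverse transcribe with random primers, since T7 transcripts appear to be only partly polyadenylated.
2. Run qPCR for the reporter and a stable control transcript, including reactions without reverse transcriptase.
3. Check that the signals stand well above the empty-vector samples, because derepressed HMR makes some background RNA.
4. Immunoblot the polymerase to confirm that the strains contain similar amounts.
5. Calculate reporter/control for each culture, then divide the mean for one variant by the mean for the other.

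Report that ratio, with the variation among cultures, as relative transcript abundance during growth in galactose.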